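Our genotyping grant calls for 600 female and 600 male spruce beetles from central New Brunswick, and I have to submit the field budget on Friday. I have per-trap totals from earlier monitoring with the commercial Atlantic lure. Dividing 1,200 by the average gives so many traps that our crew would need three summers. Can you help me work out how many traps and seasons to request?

Your estimate rests on the Atlantic lure, which is based on frontalin and poorly matches what eastern spruce beetles produce. Change the bait before paying for three summers. A blend reflecting local emissions, namely MCOL, seudenol and spruce terpenes with no frontalin, should catch several times as many.

Budget on females, whose gain is smaller than the total gain. Expect only about a quarter of the spruce beetles caught to be female, and calculate:

Trap-seasons = 600 / (spruce beetles per trap per season × female fraction).

For a provisional figure, use four times your old average and a female fraction of 0.2. Divide the result by the traps your crew can service to get the number of seasons. Your original calculation assumed equal sexes, so it understated the effort with the old lure. Identify every specimen before extraction, because eastern larch beetle can be a substantial share of the catch.

The size of the gain is thinly documented. Run both lures in randomized blocks during the first flight, update the calculation, and request a contingency season.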